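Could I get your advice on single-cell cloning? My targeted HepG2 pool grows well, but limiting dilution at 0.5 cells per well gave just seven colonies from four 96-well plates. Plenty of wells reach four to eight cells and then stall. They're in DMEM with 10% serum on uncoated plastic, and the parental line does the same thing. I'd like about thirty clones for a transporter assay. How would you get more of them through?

I'd switch to collagen-coated plates and conditioned medium with 20% serum. HepG2 cells clone poorly because they depend on matrix and on factors from their neighbors. Since the parental line stalls too, your targeting is unlikely to be responsible.

Coat the wells with collagen I at 5 to 10 µg/cm² for an hour and rinse with PBS. Collect medium after 24 to 48 hours on a healthy culture at 50 to 70% confluence, pass it through a 0.22 µm filter and mix it equally with fresh medium. Include nonessential amino acids and pyruvate, and leave out selection until colonies are established. Adding 10 µM Y-27632 for the first week may help, but is less certain, so try it on half the plates.

Dissociate actively growing cells with Accutase, strain them and check for clumps. Seed ten plates at 0.5 cells per well, marking wells with a single cell the next morning. Your current efficiency is about 4%, and reaching 10% would give you nearly fifty colonies. Leave them for five to seven days, then replace half the medium twice weekly. Allow three to four weeks, and expand through coated 48-well plates, since sparse cells can stall again.

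Alongside that, I'd seed 500, 1,000 and 2,000 cells in coated 10 cm dishes and pick isolated colonies with cloning rings. Sharing medium often gets them through, though you should reclone your final choices. If the wells still stall at two weeks, these dishes become your main source.

Keep your existing seven, and freeze each clone early. HepG2 clones vary in their own transporter activity, so take a few parental clones through as assay controls.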